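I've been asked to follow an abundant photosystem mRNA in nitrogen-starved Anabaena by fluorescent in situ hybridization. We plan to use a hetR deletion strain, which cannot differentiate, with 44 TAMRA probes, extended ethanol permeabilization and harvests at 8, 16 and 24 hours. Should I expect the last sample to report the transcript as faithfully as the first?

I'm comparing signals over time from a reagent that must enter cells. If their covering tightens meanwhile, the target seems to vanish. Curli fibres in gut tissue can similarly escape an acid treatment that works on cultures, possibly shielded by debris, and so give no band on a blot.

The 24-hour harvest catches my eye. Heterocysts label until about 20 hours, go blank at 24 and label again as mature cells at 48, probably because their new envelope temporarily keeps probes out. With those, I'd sample later and avoid assuming that late positives were young.

But that gap requires heterocysts, and this mutant makes none. Every cell stays vegetative, without the extra envelope. I therefore expect no such blackout at 24 hours. I'll keep the three harvests, subtract pigment background using unprobed cells from each harvest, since starving cells lose pigment, and then compare the signals.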